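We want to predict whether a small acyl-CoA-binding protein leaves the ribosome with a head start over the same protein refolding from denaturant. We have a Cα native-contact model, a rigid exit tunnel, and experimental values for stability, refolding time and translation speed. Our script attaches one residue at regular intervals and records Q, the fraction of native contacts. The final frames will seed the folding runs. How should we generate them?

Each residue enters a narrow space that the preceding residues must vacate by diffusion. Recorded Q therefore depends on three processes: addition, local folding and outward transport. If addition outruns folding, contacts are missed. If it outruns transport, residues can accumulate and form extra contacts, imitating the head start we seek. The procedure follows from separating these effects.

First, contacts depend on their energy, so fit that energy to the experimental folding free energy. Excessive attraction can trap partly folded chains in the tunnel.

Second, preserving the competition between growth and folding requires the ratio of their times to be equal in model and experiment. Rearranging gives:

simulated interval = real time per residue × (simulated refolding time / experimental refolding time).

If the model folds 100,000 times faster, 50 ms per residue becomes 500 ns.

Third, that equation contains no transport term, so release finished chains and time their escape. As a rough guide, distrust intervals far below this time, even if folding occurs only after release.

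Fourth, and most importantly, an interval that allows enough time should give the same answer when lengthened. Run it alongside one ten times longer, with about 30 to 50 independent trajectories each. Compare mean Q and its uncertainty at every length. Adopt the shortest interval that agrees with the slower profile, and retest before any acceleration.

Fifth, if faster addition raises Q, slow down. Crowding is an inference from sparse evidence, with no established general magnitude, but it makes testable predictions. More residues should occupy the tunnel at equal length, and the surplus contacts should vanish on pausing growth or removing the ribosome.

Finally, low Q could still mean insufficient folding time. Prepare partly folded chains in the tunnel with strengthened contacts, then restore the fitted energy. Rapid melting points to instability instead.

The final frames from the validated interval can then seed the folding runs.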